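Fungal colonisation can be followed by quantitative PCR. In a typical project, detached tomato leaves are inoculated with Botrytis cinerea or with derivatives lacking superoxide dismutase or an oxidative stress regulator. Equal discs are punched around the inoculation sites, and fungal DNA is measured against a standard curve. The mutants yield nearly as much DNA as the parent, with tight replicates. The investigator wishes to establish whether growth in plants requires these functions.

Each DNA value arises from spores that survived and grew in one particular tissue. If that tissue makes little demand on a missing function, mutant and parent accumulate similar biomass. Detached tomato can be this forgiving towards detoxification mutants that struggle on attached leaves of other species, and precise PCR cannot recover a difference that never developed.

The main correction is thus to broaden the plant material.

1. Establish that the mutants germinate and grow normally when unstressed, and that separate transformants behave alike.
2. Infect attached bean, Arabidopsis and Nicotiana benthamiana in parallel with tomato. Include every strain in three runs, with five plants per host and three or more sites per strain on each plant.
3. Start from ungerminated conidia at 100,000/mL, as germlings withstand oxidants better. Deliver 20 µL in Gamborg's B5 plus 25 mM glucose to bean and tomato. Use B5 plus 50 mM glucose and 0.3% agar for Arabidopsis, and spore-bearing water-agar plugs over 10 µL of bean medium for N. benthamiana.
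4. At 48–60 hours, note which sites have lesions and harvest them all, using discs that enclose the largest lesion. Include time-zero discs to show the inoculum's contribution, and check DNA recovery and PCR inhibition for each species.
5. Express fungal DNA relative to the parent's mean within host and run. Analyse log values with strain, host and strain × host terms, allowing for run and plant. Where the interaction holds, present each host separately.
6. Repeat on wild-type Arabidopsis and an RBOHD activation-impaired line, which has a weakened oxidative burst. Calculate R as the mutant/parent DNA ratio in the impaired line divided by that in the wild type. This discounts the parent's own gain. A confidence interval above one points to host oxidants, even if recovery is partial.

A negative finding applies only to the assays performed. The host ranking rests on limited lesion evidence, so pilot it with DNA measurements, including attached tomato to test the effect of detachment.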